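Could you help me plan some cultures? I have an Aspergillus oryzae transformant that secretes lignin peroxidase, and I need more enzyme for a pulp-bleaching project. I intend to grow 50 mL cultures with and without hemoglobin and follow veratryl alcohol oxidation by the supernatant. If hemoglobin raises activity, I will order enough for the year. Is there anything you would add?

Try soy protein before you order. For manganese peroxidase from one ΔprtT Aspergillus niger strain in shake flasks, heme-free soy or skim milk does at least as well as hemoglobin, and soy costs far less. Your two conditions would miss that option. Results differ between labs, however, and your fungus and enzyme need their own comparison.

Autoclave a 50 g/L soy stock at 121 °C for 15 minutes. Pass the hemoglobin through a 0.2 μm filter, since heat can cost you much of its benefit. Set up three flasks each of plain medium, 2.5 g/L hemoglobin, 5 g/L soy, 500 mg/L fresh unautoclaved hemin, and soy with hemin. Don't substitute albumin for soy, because a partial response could make heme look necessary.

Assay on days two and four. Subtract readings from untransformed A. oryzae in each medium, as hemoglobin and hemin can imitate peroxidase.

If soy equals or exceeds hemoglobin's gain, order soy, with hemin only if it adds more. Otherwise, buy the best performer. If nothing helps, investigate expression and secretion.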